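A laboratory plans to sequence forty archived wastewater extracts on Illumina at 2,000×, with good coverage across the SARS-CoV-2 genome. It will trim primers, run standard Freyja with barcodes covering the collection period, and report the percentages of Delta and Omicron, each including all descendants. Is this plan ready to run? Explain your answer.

Model answer: The method holds its reference patterns constant while real genomes vary. A fit with inaccurate references compensates through its proportions. Brain perfusion MRI suffers in this way when cerebrospinal fluid is assumed to give no signal, and its contribution is credited to adjacent grey matter.

For barcodes to mislead seriously, the reported groups must be close enough for a few additional mutations to blur them. That happens with a parent and child, where even deep sequencing calls for fitting individual haplotypes before summing by lineage.

Delta and Omicron, however, are broad groups separated by dozens of mutations. A few acquired changes leave most of that distinction intact, and barcodes are reasonable at this resolution. The plan is ready, so run Freyja and report the two percentages.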